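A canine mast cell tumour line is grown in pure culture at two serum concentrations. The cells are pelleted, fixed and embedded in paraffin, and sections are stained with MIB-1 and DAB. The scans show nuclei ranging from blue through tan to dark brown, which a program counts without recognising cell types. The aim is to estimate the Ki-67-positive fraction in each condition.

Most people would first divide all brown nuclei by total nuclei. If a fraction f of cells are non-tumour, scoring positive at rate q, and tumour cells label at rate p, this gives (1 − f)p + fq. The bias is therefore f(q − p).

In inflamed tissue, faintly stained granulocytes can make q exceed p, which motivates counting only strong nuclei per mm². In a pure culture, f is zero and that bias vanishes. Set the threshold above negative-control background, include tan nuclei, and report 100 × positive nuclei ÷ total nuclei.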